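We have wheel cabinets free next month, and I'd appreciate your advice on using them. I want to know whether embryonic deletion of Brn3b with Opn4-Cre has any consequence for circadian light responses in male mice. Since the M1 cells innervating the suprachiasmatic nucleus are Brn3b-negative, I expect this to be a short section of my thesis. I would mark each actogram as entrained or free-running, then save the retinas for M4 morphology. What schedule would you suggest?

The scoring matters more than the schedule. Your knockouts will entrain, so a yes-or-no verdict will make an impaired response look normal.

One workable schedule is three weeks of 12 hours light and 12 hours dark at 100 lux, with control littermates recorded alongside. Use the last eight days. For every mouse, calculate circadian amplitude, the share of running that falls in the light, mean onset relative to lights-off, and the day-to-day spread of onsets. Expect weaker amplitude, more running in the light, and earlier, more scattered starts.

Put the M1 cells into your anatomy plan as well. Their name reflects survival of Brn3b-driven ablation, yet this deletion reduces their somas and dendritic arbors. Label them retrogradely from the nucleus after the recordings, count them, and compare their shapes at corresponding retinal locations. Reserve tissue for a single Brn3b in situ run, reading control cells against knockouts with confirmed excision.

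Build the thesis section around entrainment quality and M1 morphology, and schedule the tracing before you collect any eyes.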